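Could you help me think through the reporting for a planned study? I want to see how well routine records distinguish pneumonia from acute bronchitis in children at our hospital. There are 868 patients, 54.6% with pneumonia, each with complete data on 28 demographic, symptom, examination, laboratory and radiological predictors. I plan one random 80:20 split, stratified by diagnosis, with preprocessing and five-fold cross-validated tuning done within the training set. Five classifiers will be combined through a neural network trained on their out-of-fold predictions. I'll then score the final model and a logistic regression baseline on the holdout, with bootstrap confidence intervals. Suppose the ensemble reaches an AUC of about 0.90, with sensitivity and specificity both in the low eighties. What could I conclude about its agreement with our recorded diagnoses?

The holdout would contain about 174 children, roughly 95 with pneumonia and 79 with bronchitis. Because preprocessing, tuning and stacking all stay within the training set, these children provide an independent test.

A single split could happen to select unusually easy or difficult cases. However, random allocation favours neither, stratification preserves the diagnostic balance, and the bootstrap intervals capture this sampling uncertainty for the fitted model. The AUC's standard error would be roughly 0.025, so a true value as modest as 0.80 would require a very unusual draw. The split limits precision without threatening the broad finding.

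Clinicians probably also used the radiological and examination findings to assign the diagnoses. That could substantially inflate apparent accuracy against independently established disease, but the stated target is agreement with recorded diagnoses, for which these are legitimate predictors.

The result would support concluding that routine records distinguish the two recorded diagnoses well among similar children with complete data at this hospital. Rough 95% intervals would be 0.85 to 0.95 for the AUC and eight percentage points either way for sensitivity and specificity, with the model matching the recorded diagnosis in a little over four children out of five. The report should describe this as internal validation and give the confusion matrix at a threshold chosen in training. Any claimed advantage over logistic regression should rest on a paired bootstrap interval for the AUC difference.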